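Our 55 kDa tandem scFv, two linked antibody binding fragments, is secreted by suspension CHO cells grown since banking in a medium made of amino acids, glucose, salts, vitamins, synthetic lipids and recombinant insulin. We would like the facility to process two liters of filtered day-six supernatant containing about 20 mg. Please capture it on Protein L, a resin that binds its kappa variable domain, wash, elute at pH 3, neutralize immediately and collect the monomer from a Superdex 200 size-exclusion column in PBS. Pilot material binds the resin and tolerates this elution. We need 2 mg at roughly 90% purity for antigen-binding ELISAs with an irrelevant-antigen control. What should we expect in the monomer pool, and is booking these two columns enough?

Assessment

The ELISA signal will be attributed to the tandem scFv, so the first question is what else could bind Protein L and then elute near 55 kDa. Other kappa-bearing proteins would be the obvious candidates, including free light-chain dimers of similar size. However, CHO cells do not make their own immunoglobulin, and the medium has contained no serum since banking. Insulin is under 6 kDa and has no kappa domain. There is consequently no evident source of a competing binder.

Host proteins can carry over nonspecifically, and they may well outweigh the product in a supernatant containing only 10 mg per liter. Affinity capture with washing normally removes the great majority, however, and size exclusion removes more. The remainder should fit comfortably within a 10% allowance, while the irrelevant-antigen control will reveal nonspecific binding in the assay.

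Product variants are another possibility, since tandem scFvs can form domain-swapped dimers or be clipped at the linker. Dimers near 110 kDa and single fragments near 27 kDa each differ from the monomer by a factor of two, which Superdex 200 separates adequately for this purity. Acid-induced aggregation is of little concern because pilot material tolerates the elution and neutralization is immediate.

Recovery also has ample margin. Twenty milligrams is within the capacity of a few milliliters of resin, and binding has already been shown. Assuming 70% recovery at capture and 60% through concentration and monomer collection gives about 8 mg. Even halving that leaves twice the requirement, as only 10% overall recovery is needed.

The monomer pool should contain predominantly intact tandem scFv, probably 5 to 10 mg at 90% purity or better, with traces of host protein and dimer. Meeting the target is very likely, and the two columns are enough. Go ahead with the booking as planned.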